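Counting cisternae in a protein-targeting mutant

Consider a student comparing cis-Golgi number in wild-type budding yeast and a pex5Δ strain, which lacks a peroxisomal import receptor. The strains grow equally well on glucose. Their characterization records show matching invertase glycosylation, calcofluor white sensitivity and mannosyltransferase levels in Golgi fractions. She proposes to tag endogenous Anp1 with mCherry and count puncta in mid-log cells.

Anp1 is a suitable marker for this comparison. It becomes risky when a mutation impairs glycosylation, wall construction or Golgi recycling, because the cell may then fail to tolerate the tagged enzyme or to keep it in the cisternae. Here the defect concerns peroxisomes, and the records show normal glycosylation and normal Golgi enzyme content. The student should proceed as proposed.

She integrates the tag at the C-terminus of Anp1 in both strains, verifies the junctions by PCR and keeps a few independent transformants of each. She grows them in the same low-fluorescence medium and collects z-stacks spanning whole cells, using identical illumination and exposure. Stacks should be acquired quickly, since moving cisternae can otherwise be counted twice.

After subtracting background, she applies one detection threshold to all images and records puncta per cell, together with their intensity and the cell's size. Independent cultures serve as the replicates. A reproducible difference can be read in the usual way, as a change in cis-Golgi number, and confirmed by restoring PEX5.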